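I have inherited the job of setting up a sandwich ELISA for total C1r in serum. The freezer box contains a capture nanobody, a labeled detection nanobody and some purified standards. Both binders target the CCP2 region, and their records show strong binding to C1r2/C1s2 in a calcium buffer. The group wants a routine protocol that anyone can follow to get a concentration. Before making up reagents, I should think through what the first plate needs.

My instinct is to copy the binding buffer, but what will the nanobodies actually meet in serum? They will meet whole C1, with C1q attached, and calcium holds that assembly together. The records concern single binders and no C1q. If C1 buries either epitope, as seems likely, I could get blank wells from serum full of C1r.

Could dilution take it apart? I might persuade myself with an equilibrium calculation, but C1r can stay undetectable at 1:100 with no calcium added. I need to strip the calcium out with EDTA.

So I will make PBS with 0.5% BSA, 0.05% Tween-20 and 5 mM EDTA, which takes 1 mL of 0.5 M stock per 100 mL. No calcium goes in. Serum goes into this at 1:100. A sample at 50 µg/mL would then be at 500 ng/mL, so I will keep diluting in the same mixture and use whichever wells land on the curve. My standards get that buffer too, and if I use tetramer, only 0.52 of its mass counts as C1r. The capture plate gets two hours at 37 °C before I wash and detect. I don't know that preincubation matters, so I will load one set immediately and another after an hour in EDTA at 4 °C.

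How will I know it worked? The approach rests on a single nanobody pair, and seeing C1r doesn't mean recovering all of it. I want serum and purified C1r side by side, each with and without chelator, with only the serum improving. I also want no extra signal from more EDTA, similar answers from matched EDTA plasma, and back-calculated values that agree between dilutions. C1r-depleted serum and purified C1s should look like blanks, or I may have cross-reactivity. A nicely recovered spike won't convince me, because the serum's own C1r could still be hidden.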